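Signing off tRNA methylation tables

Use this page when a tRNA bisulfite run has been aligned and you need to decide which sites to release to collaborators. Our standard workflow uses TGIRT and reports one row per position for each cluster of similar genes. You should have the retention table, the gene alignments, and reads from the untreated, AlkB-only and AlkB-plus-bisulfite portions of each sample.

1. Mark rows where expressed genes encode a mixture of C and T, especially at 20, 20a and 20b. TGIRT often turns acp3U into a C call even after AlkB, so these rows can look methylated without containing any modified cytosine.
2. Allocate reads to members using other positions. The marked base would misfile wrongly copied reads.
3. Obtain the C-encoding fraction, f, and the U-encoding members' C-call rate, e, from AlkB-only reads. Replicates and unmodified spike-ins cannot reveal this background. For inseparable members, seek AlkB-resistant mismatches in U-only clusters.
4. Release a marked row only when retention is clearly above (1−f)·e or remains in reads allocated to C-encoding members. Do not rescale by f unless e is negligible, because the background gets rescaled too.
5. Review the surroundings. Runs of C in stems, outside established sites, suggest incomplete conversion, and 5′ signals may reflect trimming.
6. Label rejected mixed position-20 rows "likely modified-uridine misincorporation, not called as m5C". Describe acp3U as probable, since identifying it requires an independent technique such as mass spectrometry.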